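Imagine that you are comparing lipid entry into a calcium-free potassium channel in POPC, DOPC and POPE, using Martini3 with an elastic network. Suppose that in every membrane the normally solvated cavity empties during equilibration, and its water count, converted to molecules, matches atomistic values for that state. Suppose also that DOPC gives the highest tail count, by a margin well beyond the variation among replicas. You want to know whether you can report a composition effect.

Question 1. When can normal solvation make this sort of comparison misleading?

It can mislead when the atomistic pore dewets and the coarse-grained pore stays wet. Calcium-free Aplysia BK with intersubunit elastic bonds behaves this way. Its membranes differ in lipid entry while the pore holds water, but hardly differ once water is kept out. Such a mismatch calls for paired wet and water-excluded runs in every membrane.

Question 2. Which observation settles whether those extra runs are needed here?

The water counts settle it. This cavity dries unaided in all three membranes and agrees with the atomistic reference, at about four molecules per bead. A restraint that repels water would have nothing to correct.

Question 3. How should you finish the analysis?

Use the equilibrated parts of the ordinary runs, with tens of microseconds per membrane. Count water, headgroups, tails and distinct lipids in one consistently defined pore cylinder, and calculate errors across independent replicas. Report the greater entry from DOPC as a composition effect in this model's spontaneously dewetted pore.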